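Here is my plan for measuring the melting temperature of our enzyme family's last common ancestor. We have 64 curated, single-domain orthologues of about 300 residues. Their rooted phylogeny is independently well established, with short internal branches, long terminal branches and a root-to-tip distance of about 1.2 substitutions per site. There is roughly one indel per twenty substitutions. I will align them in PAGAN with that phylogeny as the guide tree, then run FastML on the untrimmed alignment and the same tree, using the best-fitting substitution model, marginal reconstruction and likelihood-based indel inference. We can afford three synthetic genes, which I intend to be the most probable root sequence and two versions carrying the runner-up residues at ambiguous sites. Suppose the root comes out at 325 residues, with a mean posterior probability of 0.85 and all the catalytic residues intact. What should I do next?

Intact catalytic residues are reassuring only up to a point, since nearly any reconstruction would recover sites conserved throughout the family. A mean posterior of 0.85 is plausible at this depth, and your established tree and curated, single-domain sequences make wrong rooting or stray domains unlikely. Those posteriors, though, all assume that the alignment is correct.

Why would the ancestor be 25 residues longer than its typical descendant? Your rates imply about eighteen indels along each path from root to tip, so any one lineage could drift that far. But short internal branches and long terminal ones mean that the lineages evolved mostly independently. If insertions and deletions roughly balance, their lengths should scatter around the ancestral length. For them to centre on 300 from a start of 325, many would have had to shrink in parallel. A general bias towards deletion could do that, but it needs evidence.

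Alignment error could produce the same excess. Long branches accumulate separate insertions, often in the same surface loops. When unrelated insertions are placed in shared columns, they look like an ancient segment that other lineages lost, and FastML can assign them to the root. PAGAN is designed to reduce this mistake, but it has few close relatives to guide it here, and likelihood-based indel inference cannot correct the columns it receives.

Spurious residues would lengthen loops or interrupt helices, which could shift the melting temperature or prevent folding. All three of your genes would carry them, because the variants change only residue identities. Three similar melting temperatures would then look like robustness while sharing one error.

I suspect the length is inflated, though I cannot exclude real shrinkage, so hold the order. Locate the extra residues and test whether they remain at the root under an independent, structure-guided alignment. Then build your main gene from the segments that hold up, and spend the other two on its runner-up residues and on the longer reconstruction, if it still differs.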